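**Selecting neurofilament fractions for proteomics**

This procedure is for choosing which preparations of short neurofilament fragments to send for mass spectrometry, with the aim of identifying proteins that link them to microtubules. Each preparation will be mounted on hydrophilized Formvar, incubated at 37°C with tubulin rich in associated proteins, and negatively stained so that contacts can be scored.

Blocking once on ice and counting every contact risks selecting inactive fractions, because microtubules still adhere to the film.

1. Mount latex beads of comparable size on parallel grids, to gauge accidental contact.
2. Block all grids with cold serum and albumin, then 10% goat serum containing protease inhibitors for 15 minutes, normally at 37°C. This removes part of the background.
3. Use one tubulin mix throughout, so that rates are comparable.
4. Score the proportions of fragments and beads touching microtubules. Submit only preparations that clearly surpass the beads.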